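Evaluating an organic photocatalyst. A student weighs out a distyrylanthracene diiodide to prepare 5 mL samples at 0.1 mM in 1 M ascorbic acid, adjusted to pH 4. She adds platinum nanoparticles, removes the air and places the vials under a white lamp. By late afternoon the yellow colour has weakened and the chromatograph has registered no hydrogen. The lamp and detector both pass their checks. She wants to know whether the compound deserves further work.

The compound must be aggregated before it is judged. Molar ascorbate dissolves it despite the high ionic strength, and freely moving molecules waste their excitation. Its own iodide is insufficient to prevent this.

Include 125 µL of 1 M sodium iodide in each fresh 5 mL sample, giving 25 mM, and verify by titration that fluorescence has plateaued. This charge-diffuse anion assembles the dye while permitting platinum catalysis. Illuminate alongside a control given water instead. Use the rapidly formed particles directly, because annealing can reduce activity roughly tenfold. That estimate rests on few replicates, so check it with one annealed sample.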